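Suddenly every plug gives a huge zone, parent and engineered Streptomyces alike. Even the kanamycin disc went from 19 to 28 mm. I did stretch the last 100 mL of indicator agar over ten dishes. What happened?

Your agar was almost certainly too thin. Ten millilitres in a standard 90 mm dish is only about 1.6 mm deep, compared with about 4 mm for 25 mL. The same dose spreads through less agar, so it stays inhibitory further out. The kanamycin disc is the giveaway, because its zone doesn't depend on your Streptomyces.

For the repeat:

1. Make fresh indicator agar and pipette your usual volume into each dish on a level bench. If you have no fixed volume, adopt 25 mL. When agar is short, pour fewer plates.
2. Use a fresh indicator culture at your usual density. If you seed the molten agar, cool it to about 45 to 48 °C first and pour promptly, since heat-killed cells leave a sparse lawn and larger zones.
3. Pour one extra plate at 10 mL from the same batch. Kanamycin zones near 19 mm at normal depth and near 28 mm on the thin plate will confirm the cause overnight.
4. Put parent plugs, engineered plugs and a kanamycin disc together on each of at least three plates. Use producer cultures of the usual age, since older lawns may give different zones.

If zones remain large at normal depth, suspect a light or unhealthy inoculum next, especially if the lawn looks faint, and restart the indicator from frozen stock. After that, check the medium recipe and pH, as kanamycin is more active in alkaline conditions, and whether plates sat longer than usual before incubation, which gives diffusion a head start.

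Don't pool this run with earlier results or rescale it using the kanamycin zone, because compounds respond differently to depth. It still shows which plugs are active. In future, set an acceptance range for the control disc from your previous runs, perhaps 17 to 21 mm, and repeat any plate that falls outside it.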